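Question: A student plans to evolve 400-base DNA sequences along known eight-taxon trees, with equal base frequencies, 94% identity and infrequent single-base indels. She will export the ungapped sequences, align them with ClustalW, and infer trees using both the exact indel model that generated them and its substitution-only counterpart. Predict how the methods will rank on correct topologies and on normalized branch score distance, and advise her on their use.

Model answer: A reconstruction stands between the process generating the data and the model analysing them. A model can describe the process perfectly and still be wrong about the reconstructed input, because it has no way to represent the reconstruction's errors except as real events.

ClustalW compresses the alignment, so that some gaps become mismatches between nonhomologous bases. The indel model assumes homology within a column and at most one insertion, and therefore assigns these columns false histories. Predicting that the generating model must win would overestimate its accuracy.

How much is lost has to be known rather than derived. At 94% identity, the indel model would recover roughly a fifth more correct topologies from true alignments. After ClustalW, she should expect that whole gain to disappear, probably leaving it a few percent behind the substitution-only analysis, which treats gaps as missing. High similarity and short gaps do not prevent this. On normalized branch score, which compares branches after scaling each tree to a mean length of one, the indel model should remain about 10% better.

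She should therefore default to gaps as missing when she wants topology from such ClustalW alignments, and prefer the indel model when relative branch lengths are the goal.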